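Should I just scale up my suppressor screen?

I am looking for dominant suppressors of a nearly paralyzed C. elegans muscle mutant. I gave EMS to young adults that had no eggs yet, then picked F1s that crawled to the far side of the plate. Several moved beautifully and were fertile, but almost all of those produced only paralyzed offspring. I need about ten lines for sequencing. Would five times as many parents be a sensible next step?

Results like yours arise when EMS damage becomes a mutation after fertilization. An ethylated guanine may pair correctly for several divisions before it mispairs. With adult parents, those divisions happen in the F1 embryo, so your crawlers probably carry a suppressor in their muscles but not in their germline. Scaling up would mostly buy more of them.

Treat L2 larvae instead, so that mutations become fixed in the parent's dividing germline. Bleach, hatch overnight without food, and feed. Wild type is L2 about 16–24 hours later at 20°C, but time your mutant's first molt by its pause in pumping.

Spread the treated parents over many plates and search the whole brood. Single several crawlers per positive plate, since some will be sterile, but count one line per plate. Sibling clusters usually amount to just a handful.

Expect about three-quarters crawling F2s from a heterozygote. Divide transmitting candidates by fertile candidates to check the change; nearly all should now transmit. The evidence favoring L2 over L1 or L3 is thin, so either neighbor is acceptable.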